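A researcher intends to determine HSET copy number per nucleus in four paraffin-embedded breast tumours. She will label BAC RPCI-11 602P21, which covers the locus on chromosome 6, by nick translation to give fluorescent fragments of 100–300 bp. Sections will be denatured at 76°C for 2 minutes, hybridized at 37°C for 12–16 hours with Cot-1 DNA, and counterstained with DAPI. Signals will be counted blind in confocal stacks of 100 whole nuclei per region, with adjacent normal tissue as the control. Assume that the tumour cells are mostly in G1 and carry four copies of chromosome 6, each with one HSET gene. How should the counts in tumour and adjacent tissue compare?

Let's follow one tumour nucleus. Fixation stops it in G1 with four copies of chromosome 6, and nothing during embedding, heating or overnight hybridization lets it replicate or redistribute them. The first hazard it meets is the microtome. Tumour nuclei are often larger than normal ones, so they are more likely to be sliced and lose signals. We would need to lose half their copies to make them look diploid. Because we score only whole nuclei in confocal stacks, that loss is largely excluded, provided the sections are thick enough to contain them.

Next, its crosslinked DNA has to open and admit the probe. With the usual dewaxing, pretreatment and formamide buffer, fragments of 100–300 bp can enter and hybridize overnight, while Cot-1 DNA suppresses repeats. Two minutes of denaturation is short for paraffin material, but inadequate access would also show up as weak or missing spots in the adjacent tissue. Occasional missed or overlapping signals should lower the average only slightly. Since most cells are in G1, replicated doublets should add little.

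Finally, we might worry that extra whole chromosomes will masquerade as gene amplification. The probe does give one spot per locus however that copy arose. But our question is HSET copy number per nucleus, and four chromosomes carrying one gene each really do supply four copies. The distinction matters only if we go on to claim amplification of this particular locus.

We should see a mode of four signals per tumour nucleus and two per adjacent normal nucleus, roughly a twofold difference, with means perhaps a little below those values. She can report this as increased HSET copy number. A chromosome 6 centromere probe, if she wanted to establish the mechanism, would give an HSET-to-centromere ratio near one, indicating extra chromosomes without focal amplification.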